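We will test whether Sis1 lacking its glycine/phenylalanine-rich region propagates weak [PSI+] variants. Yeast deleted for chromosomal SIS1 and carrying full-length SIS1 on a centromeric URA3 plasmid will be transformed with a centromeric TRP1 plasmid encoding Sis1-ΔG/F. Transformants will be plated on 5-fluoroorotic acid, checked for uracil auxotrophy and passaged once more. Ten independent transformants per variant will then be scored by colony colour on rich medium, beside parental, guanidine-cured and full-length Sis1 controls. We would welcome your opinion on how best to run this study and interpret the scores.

I'll follow full-length SIS1 first, because the test depends on its leaving. Usually it goes with the URA3 plasmid, but it could recombine onto the TRP1 plasmid, or stay behind on a plasmid with mutated ura3. Either survivor would resist 5-fluoroorotic acid and require uracil, so the auxotrophy check would miss it. How often would that happen? Centromeric plasmids are lost at roughly one percent per division, while these events should be orders of magnitude rarer. They would dominate only if cells relying on the mutant died or barely grew, and Sis1-ΔG/F supports viability. Unless resistant colonies prove unexpectedly scarce, I can't see this explaining ten independent transformants.

Next I follow the leftover protein and prion seeds. Full-length Sis1 is diluted within several divisions, but seeds that have stopped multiplying take longer to disappear. Growing a colony takes roughly twenty generations, so selection, another passage and the scoring plate should give ample time for a real propagation failure to show. Marginal propagation would appear as continued sectoring.

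Finally, the seeds capture Sup35, allowing nonsense readthrough and reducing red pigment. Altered Sis1 could shift the shade without eliminating the prion, and weak variants are already fairly close to red. That limits what I would read into subtle differences, but the parental and cured controls should separate retention from loss. Guanidine curing of a few pink mutant isolates would confirm that their colour still reflects the prion.

I would run the study as planned, taking the full-length control through the same shuffle and scoring all plates after the same incubation. Stable pink colonies mean that Sis1-ΔG/F propagates that variant, uniformly red colonies beside pink full-length controls mean loss, and sectoring means unstable propagation. Report the number of transformants in each class for each variant. PCR across the deletion is a cheap confirmation, particularly for an isolate that disagrees with the rest, but I expect the scores to be trustworthy.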